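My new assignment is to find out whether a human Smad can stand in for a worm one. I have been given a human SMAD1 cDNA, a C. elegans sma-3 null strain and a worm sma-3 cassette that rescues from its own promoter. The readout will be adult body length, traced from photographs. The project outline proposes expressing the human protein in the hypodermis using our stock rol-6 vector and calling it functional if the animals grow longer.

I should use elt-3 as the first hypodermal driver for this swap. Under rol-6 or dpy-7, even the worm's own Smad can fail to lengthen the animal, although those promoters work well for cuticle genes. With the stock vector, I might blame the human protein for a failure caused by the promoter.

I will place each coding sequence behind both elt-3 and the native sma-3 promoter. The worm elt-3 construct is the fair benchmark for hypodermal rescue, since it will probably fall well short of the native one. For several lines each, I will photograph synchronized adults when all are laying and work out 100 × (array-positive mean / array-negative sibling mean − 1).

If a hypodermal construct shows nothing, I still have a test to run. I will inject pharyngeal sma-3 constructs with and without it, because a contribution can be invisible alone and substantial in combination. Added length would suggest activity in the hypodermis.

Not every lab finds the same promoter ranking, and I cannot assume it extends to a human protein. Including rol-6 versions of both genes will let me check.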